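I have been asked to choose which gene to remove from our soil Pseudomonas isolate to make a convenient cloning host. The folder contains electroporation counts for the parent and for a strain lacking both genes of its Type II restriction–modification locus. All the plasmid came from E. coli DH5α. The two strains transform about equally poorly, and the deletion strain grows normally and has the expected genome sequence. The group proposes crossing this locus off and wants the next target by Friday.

I can't cross it off yet. That would assume all other barriers are equal in both strains, but the methyltransferase is gone too. Its loss can derepress a methylation-dependent nuclease that attacks Dcm-marked plasmid, replacing one strong barrier with another. Sequence and growth would look fine, since no extra mutation is needed and the mutant's chromosome lacks the target mark. Nobody knows how common this is, so I need to check.

The strain to build first has only the endonuclease inactivated. Using plasmid with unprotected sites, I'll divide its transformants per microgram by the parent's, calculating the interval on log efficiencies. A large ratio would mean I already have my improved host.

I'll also give all three strains plasmid prepared from E. coli, the parent and the full deletion. If the full deletion strongly prefers its own plasmid to the parent's, I'll express the methyltransferase while growing its competent cells, alongside an empty-vector control. Only methylated plasmid should benefit.

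Friday's answer is that this locus remains a candidate until the endonuclease-only ratio sits tightly around one.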